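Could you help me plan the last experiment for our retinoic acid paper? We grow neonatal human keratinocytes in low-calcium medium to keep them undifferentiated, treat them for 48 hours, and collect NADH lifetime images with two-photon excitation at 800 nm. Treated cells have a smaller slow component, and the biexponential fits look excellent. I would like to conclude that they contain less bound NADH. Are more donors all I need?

Exciting keratinocytes at 800 nm is what stands out. Even undifferentiated ones are packed with keratin, whose roughly 1.5 ns fluorescence fits neatly as "bound NADH" and becomes much more prominent from about 780 nm. Your treatment might simply reduce keratin.

First, reimage at 720–750 nm. Sweep 725–810 nm alongside fibroblasts, and stay below any lifetime rise unique to your cells. Some keratin signal will remain, so immunoblot treated and untreated cultures, and try keratin 14 knockdown against non-targeting siRNA. These tests only flag interference, so describe your free-to-bound ratio as apparent.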